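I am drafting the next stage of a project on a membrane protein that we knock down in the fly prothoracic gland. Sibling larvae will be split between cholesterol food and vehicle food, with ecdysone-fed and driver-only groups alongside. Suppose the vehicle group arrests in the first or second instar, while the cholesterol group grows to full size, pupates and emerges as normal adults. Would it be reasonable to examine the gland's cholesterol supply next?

Yes, it would. Cholesterol feeding misleads when the gain stops at small second instars, because larvae with a broadly weakened ecdysone pathway manage that much on extra sterol. Your supposed animals become normal adults while their vehicle-fed siblings arrest. That is complete rescue, which is what a true supply defect should give and what is seen with knockdown of the trafficking gene npc1a.

Report adult emergence for both diets across your replicates, take cholesterol supply as the working hypothesis, and go ahead with examining sterol uptake and trafficking in the gland.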